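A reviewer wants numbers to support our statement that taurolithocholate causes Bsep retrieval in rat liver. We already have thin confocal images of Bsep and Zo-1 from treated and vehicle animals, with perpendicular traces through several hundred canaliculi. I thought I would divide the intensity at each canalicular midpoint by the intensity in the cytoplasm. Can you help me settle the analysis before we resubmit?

Your midpoint ratio risks understating the effect. The likely, though unproven, cause is that thin optical sections hit microvilli in some canaliculi and empty lumen in others.

Drop the midpoint and let Zo-1 locate the membrane. In traces with two clear junction peaks of matching height, calculate M/(N + F) from Bsep summed across both sides. Here M spans 0.5 µm centered on each peak, N the neighboring 0.5 µm outward, and F 1 µm of deeper cytoplasm. Check that vehicle animals agree, then test for a decrease with rats as replicates.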